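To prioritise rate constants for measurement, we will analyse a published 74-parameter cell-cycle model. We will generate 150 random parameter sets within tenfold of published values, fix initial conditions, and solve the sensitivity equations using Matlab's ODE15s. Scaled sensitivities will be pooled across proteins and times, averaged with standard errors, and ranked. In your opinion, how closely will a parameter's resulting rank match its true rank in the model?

Let's start with what our number responds to. It measures the fractional change in protein levels per fractional change in a constant, averaged over proteins, times and 150 versions of the model. If no constant were consistently more influential than another, we would still get a list from 1 to 74, but with overlapping means and an order that reshuffled between halves of the sample.

Could the solver manufacture the order? ODE15s is built for stiff systems, and solving the sensitivity equations avoids the noise of subtracting nearly identical trajectories. With sensible tolerances, we would expect errors of roughly a percent or less, whereas moving a parameter from top to bottom would probably take orders of magnitude. Provided the absolute tolerance lies well below the concentrations we divide by, numerical error should only swap near ties.

The sampling matters more. Tenfold changes can shift control between reactions or stop the cycle, and in sets that still oscillate, phase drift makes period-setting constants look more sensitive as time passes. Suppose, roughly, that a coefficient's standard deviation is one to two times its mean. Dividing by the square root of 150 gives a standard error of 8 to 16%. That separates constants differing severalfold, but 74 values spread over two or three decades would have neighbours only about 7 to 10% apart. More sampling would sharpen the ensemble average without making it equal to the sensitivity at any one parameter set. Still, every set shares the same wiring, so constants governing central, widely connected species should tend to stay influential.

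We should therefore expect agreement in broad tiers, with exact positions often wrong. Strongly and weakly influential constants should mostly separate, while individual ranks may be off by several places, and plausibly ten or more in the crowded middle. That is good enough for prioritising measurements if we take the consistently high-ranking group as our shortlist and treat close neighbours as tied.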